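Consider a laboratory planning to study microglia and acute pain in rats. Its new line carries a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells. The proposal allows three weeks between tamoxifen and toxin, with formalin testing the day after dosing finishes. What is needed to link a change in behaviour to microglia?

In similarly engineered mice, toxin can deplete dorsal root ganglion macrophages despite that interval. Their numbers can recover by day 3 while spinal microglia remain scarce. For rats, the extra loss is a risk and day 3 is only a first guess.

Compare dorsal horn, lumbar ganglia and paw skin with toxin-only controls on days 1 to 3, and later if needed, using macrophage and microglial markers validated in rats. Stain tested animals too, since formalin phases cannot establish specificity. Test when only microglia are missing, or attribute the result to the combined loss.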